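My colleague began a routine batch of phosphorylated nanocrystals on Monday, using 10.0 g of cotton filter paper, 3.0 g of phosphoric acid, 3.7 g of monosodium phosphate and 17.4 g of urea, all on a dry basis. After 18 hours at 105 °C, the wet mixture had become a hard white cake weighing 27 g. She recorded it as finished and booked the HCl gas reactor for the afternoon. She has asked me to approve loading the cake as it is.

I would postpone the run, because this cake is likely to blacken at once in the gas, even at room temperature, and no wash will reverse that. Subtracting the urea from her 34.1 g of solids leaves 16.7 g, so roughly 10 g still has to go despite the clean appearance. She should resume ventilated heating at 105 °C and plot the weight past its straight decline until it almost settles, a little above 16.7 g. Expect two to three days in total. She should then try a small portion in HCl before loading everything.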